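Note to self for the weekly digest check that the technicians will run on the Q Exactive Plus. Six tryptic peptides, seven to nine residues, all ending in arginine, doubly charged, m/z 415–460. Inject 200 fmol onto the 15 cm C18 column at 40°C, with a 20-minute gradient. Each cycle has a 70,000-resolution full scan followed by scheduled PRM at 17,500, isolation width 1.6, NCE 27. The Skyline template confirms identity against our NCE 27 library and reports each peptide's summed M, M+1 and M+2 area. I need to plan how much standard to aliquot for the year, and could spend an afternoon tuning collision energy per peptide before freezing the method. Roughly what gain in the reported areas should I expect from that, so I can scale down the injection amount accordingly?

Let's follow the ions that produce the reported number. M, M+1 and M+2 are precursor isotope peaks, which Skyline extracts from the 70,000-resolution full scan. Those ions reach the Orbitrap intact. Collision energy is applied only in the separate PRM scans, which we use to confirm identity.

Could tuning reach the full scan indirectly? The nitrogen that fragments peptides also cools ions in the C-trap, but changing NCE alters neither its pressure nor the full-scan trapping settings. PRM scans also use up time, which affects how often we sample each chromatographic peak. Their duration, however, depends on resolution and precursor fill time, so we would get the same number of points. Some precursor survives in the PRM spectra, and that amount does depend on energy, but it isn't what the template is summing.

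Might better fragments still let us inject less? That would help if identification were limiting, but short, doubly charged peptides ending in arginine usually give good y ions at NCE 27, and 200 fmol is typically ample. Moving the energy would also shift fragment ratios away from our NCE 27 library, so we could weaken the match. Meanwhile, halving the injection would roughly halve the reported areas, however well we had tuned.

That leaves the supply. We need 52 injections of 200 fmol, or 10.4 pmol on column for the year, and what stays behind in the vial will probably exceed what we inject. If we assume a 2 µl injection from a 10 µl aliquot at 100 fmol/µl, each week takes 1 pmol. Vial walls also bind peptide, which matters more as we dilute, so there is little to recommend a weaker solution.

We should expect zero gain in the reported areas, and I am very sure of that. We skip the tuning, freeze the method at NCE 27 and 200 fmol, and, with those volumes, prepare about 60 aliquots of 1 pmol to cover the year and repeats.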